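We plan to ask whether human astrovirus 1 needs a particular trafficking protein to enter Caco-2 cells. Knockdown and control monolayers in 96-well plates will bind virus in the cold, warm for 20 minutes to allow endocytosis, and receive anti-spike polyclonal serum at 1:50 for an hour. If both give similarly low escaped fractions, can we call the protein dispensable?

Your interval assumes that an assay registers an event as soon as it happens. But a clock read by stopping a process also reflects how it is stopped, and may run far behind. Read too early, fast and slow samples both sit near background.

Your serum is that stop, and at 20 minutes even normal cells will show little escape. You could therefore dismiss a protein that matters.

For this virus, half-escape from polyclonal serum takes about two hours, although genome release, physically a later step, is half complete in about 43 minutes. The reason is unproven. Run control cells with your exact serum treatment at 0, 30, 60, 120, 180 and 240 minutes, confirming almost no foci at zero. Compare the knockdown at the interpolated half-escape time, normalizing each culture to its own no-serum wells.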